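When does one band mean one molecule?

It needn't in plasmid profiling. A large circle opened by a nuclease can run to the same place as a linear plasmid of similar size, so that two plasmids are recorded as one until sequencing or specific probes distinguish them.

Nor need it in reverse transcription. An enzyme that hops to another copy of its starting template can make a product as long as one that hops to the intended target, so intended hops are overcounted. In both cases, migration conceals a difference in identity.

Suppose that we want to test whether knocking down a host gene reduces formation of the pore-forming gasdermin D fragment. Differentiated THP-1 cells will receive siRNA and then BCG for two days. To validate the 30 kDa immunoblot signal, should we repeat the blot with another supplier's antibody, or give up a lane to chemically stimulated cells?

The assignment depends on migration, and a detector that recognises a shared part cannot separate relatives. Like the stray transcripts, an extra fragment would swell the measurement, perhaps hiding a real knockdown effect. Specific probes rescue the plasmid count, but another antibody need not be specific to one fragment.

Give up the lane. These cells can show two bands at 30–32 kDa after mycobacterial infection, both detected by two different antibodies, and only the upper matches the pore-forming fragment.

1. Stimulate differentiated THP-1 cells with 100 ng/mL LPS for four hours, then 20 µM nigericin for 30 minutes.
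2. Run this beside the samples on a 12% Bis-Tris gel, at 20 µg per lane.
3. Quantify only the co-migrating band, recording any other as unassigned.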